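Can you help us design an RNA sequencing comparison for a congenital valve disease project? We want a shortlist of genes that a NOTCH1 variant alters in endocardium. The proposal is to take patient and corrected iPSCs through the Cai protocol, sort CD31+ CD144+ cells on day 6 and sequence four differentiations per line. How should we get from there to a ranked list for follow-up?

Your ranking depends first on which cells you sequence. That CD31+ CD144+ pool contains LEPR+ CLDN5− and CLDN5+ cells. In human fetal heart, LEPR RNA marks endocardium, including valves, and CLDN5 RNA marks vessels. The pool is therefore probably a mixture, and different proportions between genotypes could masquerade as altered endocardial expression.

1. Pilot a live CD144, LEPR and CLDN5 sort in both lines, with fluorescence-minus-one controls and unfixed CLDN5-expressing vascular cells as a positive control. Avoid selecting on NPR3, whose RNA is undetected in fetal valve endothelium.
2. Collect LEPR+ CLDN5−, CLDN5+ and total CD144+ samples, recording the proportions.
3. Test enrichment, which the gate does not guarantee. By qPCR, the first sample should exceed both others for endocardial ADGRG6, ART4 and TMEM108, and fall below them for vascular PDGFB, A2M and PREX2.
4. Check valve genes before attributing any hit to valve cells.

If both lines pass, sequence their LEPR+ CLDN5− fractions, model genotype with differentiation batch as a covariate, and rank the significant genes by effect size.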